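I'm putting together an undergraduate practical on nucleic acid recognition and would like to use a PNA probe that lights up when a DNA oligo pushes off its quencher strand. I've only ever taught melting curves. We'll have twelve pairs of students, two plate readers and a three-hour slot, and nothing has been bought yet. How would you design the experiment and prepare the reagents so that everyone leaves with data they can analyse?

I would have each pair compare matched, single-mismatch and unrelated DNA in a 20-minute time course at room temperature. Design for speed, because DNA displaces DNA from PNA slowly, and the six-base toehold usual in all-DNA probes could take hours.

1. Order a fluorescent PNA of about 20 bases and a DNA quencher strand that leaves a ten-base toehold, with the labels adjacent. The target then gains PNA–DNA pairs, which drives displacement. Avoid purine-rich or self-complementary PNA, put the mismatch in the toehold next to the duplex, and allow two months for delivery and piloting.
2. Anneal one batch at 1 µM with 1.2 equivalents of quencher in phosphate-buffered saline with 0.01% Tween 20, cooling slowly from 90°C. Aliquot twice what you need into low-binding tubes and keep it dark.
3. Give each pair twelve wells of a black plate: duplicates of buffer, probe alone, unquenched PNA and the three targets. Start with 50 nM probe and 100 nM target in 100 µL, adjusting in the pilot for a half-time of three to five minutes. Even with ten bases you may need severalfold more target. Rates depend on sequence, salt and temperature, so pilot under classroom conditions.
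4. Run three pairs per plate, in two rounds per reader. Add targets by multichannel at the reader and read every 30 seconds, with gain fixed using unquenched PNA.
5. Allow 30 minutes for briefing, 40 for setup, 60 for reading and 50 for plotting curves and comparing half-times.

Keep your pilot data for anyone whose wells fail. If PNA proves too expensive or too slow, an all-DNA probe teaches the same displacement principle.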